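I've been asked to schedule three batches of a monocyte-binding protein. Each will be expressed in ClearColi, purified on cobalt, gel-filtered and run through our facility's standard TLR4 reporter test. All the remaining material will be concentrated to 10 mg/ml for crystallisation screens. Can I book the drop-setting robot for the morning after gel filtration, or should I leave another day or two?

That reporter test makes me pause, because it certifies a sample through one downstream response. Activity that bypasses the response reads as nothing. Tracer work has the same weakness: a precursor can raise the coenzyme NAD+ without passing on its label, so counting label misses the rise.

With ClearColi protein, what slips past TLR4 is probably lipoprotein, and the preparation can still activate monocytes. For a cell experiment I'd allow eight hours on polymyxin B resin, which strongly reduces that activity, and a day on CD14-rich monocytic reporters, since other lipopeptide-sensitive lines can under-respond.

But an overlooked stimulant can mislead me only if something downstream responds to it. These batches go entirely into crystallisation drops, and diffraction involves no immune receptors. I'll check purity and aggregation as usual and book the robot for the morning after each gel filtration.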